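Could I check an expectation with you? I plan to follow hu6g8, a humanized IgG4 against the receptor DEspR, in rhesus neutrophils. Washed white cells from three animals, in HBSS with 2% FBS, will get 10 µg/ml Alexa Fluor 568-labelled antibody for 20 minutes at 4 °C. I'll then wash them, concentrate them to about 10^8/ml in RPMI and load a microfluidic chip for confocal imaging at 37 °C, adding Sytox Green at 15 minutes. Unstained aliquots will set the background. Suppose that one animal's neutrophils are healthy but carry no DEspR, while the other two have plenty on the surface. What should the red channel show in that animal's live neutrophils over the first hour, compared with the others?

Let's start with what carries red dye into the chip. At 4 °C, antibody binds the surface while endocytosis is largely stopped. We then wash, so the cells warm up with essentially only the antibody they have held on to.

Could a DEspR-negative neutrophil drink enough to look positive? Neutrophils do macropinocytose at 37 °C, and that would matter if we left 10 µg/ml in the medium. Here we remove the free antibody before warming, and concentrating the cells by pelleting doesn't concentrate what remains in solution. Tiny gulps of that residue should contribute very little.

Next we have the Fc end, since human IgG4 can bind macaque Fc receptors. However, monomeric antibody comes off low-affinity receptors quickly during washing, and high-affinity FcγRI is generally low on resting neutrophils. To rival abundant DEspR, we would need substantial antibody aggregation or strong FcγRI induction, and nothing here suggests either. Unstained aliquots measure only autofluorescence, so a faint excess over them wouldn't establish DEspR expression. A matched labelled IgG4 isotype would help interpret that if it appeared.

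Finally, damaged cells can trap antibody and look bright. Sytox Green lets us exclude them from 15 minutes onward, and we can trace any suspicious early cell forward to see whether it turns green. They shouldn't alter our reading of the live population.

So we expect that animal's live neutrophils to stay at or near unstained background throughout the hour, with perhaps an occasional faint speck but no convincing rim or progressive internal accumulation. The other two should show clear surface fluorescence initially, probably moving into patches and intracellular puncta as bound receptor internalizes.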